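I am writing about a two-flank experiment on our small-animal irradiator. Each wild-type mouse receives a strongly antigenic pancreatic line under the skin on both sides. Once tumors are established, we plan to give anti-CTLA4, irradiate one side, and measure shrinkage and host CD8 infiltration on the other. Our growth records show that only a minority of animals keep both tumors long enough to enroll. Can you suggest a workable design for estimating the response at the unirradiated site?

A response rate from your current enrollees would describe only mice that failed to reject their grafts. Heavier inocula may still fall to the same early CD8 response.

On implantation day, administer a single 200 µg dose of depleting anti-CD8 intraperitoneally. This can make tumors establish in the whole cohort. Confirm the drop in blood a few days later, and monitor weekly with a staining clone that still binds. At approximately three weeks, the host's CD8 cells should have returned and heavily infiltrated the tumors, with exhaustion markers present. Enroll after recovery, provided the combined tumor burden permits. Evidence for the method is slim, so first compare bilateral take, growth and infiltration with isotype controls.

Recovered numbers do not promise a normal response. Temporarily disabling immunity at implantation can prevent cures by your very combination, although its use from three weeks after anti-CD8 has not been examined. Give undepleted mice identical radiation and anti-CTLA4, and measure CD103 on tumor-specific CD8 cells in each arm. Otherwise, you could blame the therapy for a failure caused by the depletion.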